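A light-activated drug analogue marks the places where it binds a protein. Investigators often accept a site only if excess parent drug prevents the marking. With weak, greasy drugs, genuine sites can remain marked, possibly because both molecules fit at once, and so drop off the map.

In male-sterile maize, a search for a fertility-restoring mutation can go similarly wrong. Requiring it in all fertile descendants may exclude the true gene, since some plants owe their fertility to new mutations. In each case an absolute test disposes of real candidates before anyone examines them another way.

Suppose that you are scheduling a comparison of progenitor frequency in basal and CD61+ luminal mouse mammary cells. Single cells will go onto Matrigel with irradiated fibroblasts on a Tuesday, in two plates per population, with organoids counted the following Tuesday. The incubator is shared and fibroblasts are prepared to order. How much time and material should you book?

This timetable ends with a verdict based on appearance, and such verdicts penalise whichever true positives are least striking. Wells with small luminal clones would be dismissed just as the unblocked binding sites are. Expect to overlook about half the productive luminal wells but few basal ones, creating a false difference. The dismissed wells need their own test, so book two weeks and a second batch of fibroblasts.

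1. On day 7, record visible structures without fixing.
2. Harvest all wells individually, including apparently empty ones, with 5 mg/ml dispase for 60–90 minutes at 37°C, then 0.25% trypsin/EDTA for 3–4 minutes.
3. Replate with irradiated fibroblasts in mammary colony medium containing serum, EGF and 10 µM Y-27632, at 5% oxygen. Plate small or invisible clones whole and dilute large ones.
4. Count epithelial colonies on day 13 or 14.
5. Report frequency as positive wells over assayed wells. Separately, report each clone's output as colonies divided by the fraction plated.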